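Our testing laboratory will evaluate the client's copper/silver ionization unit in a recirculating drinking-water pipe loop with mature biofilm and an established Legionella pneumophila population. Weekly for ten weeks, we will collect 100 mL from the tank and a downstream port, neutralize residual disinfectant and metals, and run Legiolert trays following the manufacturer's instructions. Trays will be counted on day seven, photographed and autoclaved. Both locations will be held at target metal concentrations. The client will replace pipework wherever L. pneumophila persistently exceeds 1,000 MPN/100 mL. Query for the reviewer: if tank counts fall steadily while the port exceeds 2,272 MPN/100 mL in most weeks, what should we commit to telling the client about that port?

A result above 2,272 MPN/100 mL means the tray is saturated. That conceals any trend at the port, so neither a log reduction nor an absence of effect could be claimed. It does not obstruct the client's decision, however, because the ceiling is well above 1,000. Dilutions would add little to that comparison.

The divergence is also physically reasonable. Ions can kill suspended cells in the tank while biofilm and amoebae shelter a population downstream. Inadequate dosing is excluded by the target concentrations at both locations, and incomplete neutralization would depress counts, so neither undermines a high port result.

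What remains untested is whether the positive wells contain L. pneumophila. Legiolert scores brown color or turbidity in a selective medium, and some other water bacteria can produce these when abundant. Its specificity is ordinarily good, and Legionella is known to inhabit this loop, which favors a true result. But ten weeks of metal exposure could enrich tolerant organisms in a mature biofilm, and a port shedding them into undiluted samples could fill every well while Legionella actually declined. Weekly repetition would reproduce that error, since it samples the same community. Falling tank counts would not expose a local interferent, and photographs cannot identify one.

That risk matters because pipework will be replaced on the result, and autoclaving destroys the evidence on the day it appears. Positive wells hold viable culture, so establishing identity is cheap.

Commit to reporting a persistent exceedance warranting replacement only once the organism is confirmed. Before autoclaving saturated port trays, subculture several large and small wells on selective BCYE, check cysteine dependence and identify the species, in early, middle and late weeks. I think true persistence is the likelier explanation, but false positives are a credible risk, and without confirmation the result should be reported as presumptive.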